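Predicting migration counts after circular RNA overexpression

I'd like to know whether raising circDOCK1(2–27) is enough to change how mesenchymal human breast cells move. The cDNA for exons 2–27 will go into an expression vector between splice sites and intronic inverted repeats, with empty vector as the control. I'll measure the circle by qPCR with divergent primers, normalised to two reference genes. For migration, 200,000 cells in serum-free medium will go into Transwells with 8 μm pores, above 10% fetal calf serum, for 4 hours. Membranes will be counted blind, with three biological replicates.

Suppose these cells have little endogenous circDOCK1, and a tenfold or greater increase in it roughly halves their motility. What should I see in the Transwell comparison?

Let's ask what our cells receive that the empty-vector cells don't. Besides the circle, they get some linear precursor, and perhaps concatemers that divergent primers also detect. Could that spoil the comparison? We start with little endogenous circle, so even inefficient backsplicing should clear a tenfold increase. Linear RNA would then need a substantial effect of its own to hide or mimic a halving. That is unlikely for a transcript lacking DOCK1's normal start codon and catalytic domain. RNase R resistance and a non-circularising construct would tighten the attribution, but they don't change our prediction.

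We also assume that both populations are alike in number and delivery. Four hours is too short for growth differences to matter much, and the serum gradient is shared. Bulk qPCR could conceal untransfected cells, however. If only 60% express the construct, we would count roughly 70% of control, so we should use selected or efficiently transfected cells.

With most cells expressing it, we should see clearly fewer cells on the underside of the membrane, roughly half the empty-vector count, alongside a tenfold or greater rise in the circle. Counts needn't scale exactly with motility, but this short assay should show the reduction well.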